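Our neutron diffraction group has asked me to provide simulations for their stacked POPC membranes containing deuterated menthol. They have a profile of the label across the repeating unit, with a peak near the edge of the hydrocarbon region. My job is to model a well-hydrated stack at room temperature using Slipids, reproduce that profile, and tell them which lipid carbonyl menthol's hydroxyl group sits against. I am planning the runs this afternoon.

The natural first move is to load the 2020 release, since its glycerol and headgroup order are better, and make sure the area looks right. But I need two correctly placed carbonyls. That release pulls them to a common depth and makes sn-1 order about four times less accurate, all at essentially the same area. Stacking the bilayers won't remove a fault in the backbone parameters, and matching the menthol peak won't validate the esters.

So I'll begin with menthol-free controls of the original and the update, keeping every setting equal. From the ester profiles I'll get |z(sn-2)| − |z(sn-1)|, measuring from each bilayer's own center. I need a positive value larger than its block-averaged uncertainty.

Next I'll take every C–H angle θ to the normal and form S = ⟨3cos²θ − 1⟩/2. Each chain gets its own mean absolute error against NMR. I'll keep hydrogens separate, because averaging would hide false splitting above 0.02 at sn-1 C2 and C3.

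I expect to use the original and disclose its weaker glycerol description. The basis for that preference is slim, so any claim that menthol favors one chain needs runs with both.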